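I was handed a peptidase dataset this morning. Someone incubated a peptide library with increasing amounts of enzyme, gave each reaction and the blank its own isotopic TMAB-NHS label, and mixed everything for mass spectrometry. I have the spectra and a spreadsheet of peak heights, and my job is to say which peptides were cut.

Could anything else shrink these peaks? Yes, impurities in each label can iodinate Tyr and His or cyanylate Cys, unevenly across channels. I'll search for those additions (+125.897 or +251.793 Da for iodination, +24.995 Da for cyanylation). Discarding the hits won't be enough, though, because the unmodified parent is what gets drained, and I could miss its side products. So every peptide with these residues comes out before I compute 1 − enzyme/blank. I don't know whether our batches are affected. I'll reconsider only if identical untreated aliquots show matching channels and negligible side products.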